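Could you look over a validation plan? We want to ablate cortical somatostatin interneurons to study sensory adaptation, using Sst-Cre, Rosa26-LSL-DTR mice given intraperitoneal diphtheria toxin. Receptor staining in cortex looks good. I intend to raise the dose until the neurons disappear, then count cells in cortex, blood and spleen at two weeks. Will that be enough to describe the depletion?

Choose your tissues from a body-wide expression atlas first. Somatostatin is also made by pancreatic delta cells, gastric D cells and some enteric neurons, so collect pancreas, stomach and intestine. These cells sit outside the blood-brain barrier and could die at doses that leave cortex intact. Normal blood and spleen would tell you nothing about them.

Stain those organs for the receptor. Because Rosa26 is broadly active, cells that expressed Cre only during development may carry it too.

Next, test vehicle and at least three single doses, reaching down to a tenth of your expected brain dose. Include toxin-treated littermates lacking the receptor. Thresholds from other crosses will not transfer reliably, so you need to measure your own.

Collect brain and peripheral organs together on days 1, 3 and 7 and during your recording window. Gut endocrine cells are renewed, so a two-week harvest could understate their loss. Obtain absolute counts for each population.

If no dose affects only the brain, look for one that removes peripheral cells while sparing the neurons throughout, and include it in the main experiment. Altered adaptation in that group would argue against neuronal loss as the sole cause.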